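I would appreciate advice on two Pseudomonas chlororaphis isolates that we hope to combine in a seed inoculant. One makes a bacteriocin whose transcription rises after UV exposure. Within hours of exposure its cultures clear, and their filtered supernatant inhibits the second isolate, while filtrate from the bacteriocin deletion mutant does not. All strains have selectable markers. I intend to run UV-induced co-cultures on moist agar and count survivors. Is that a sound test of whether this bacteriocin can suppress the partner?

Differences in survivor counts arise when a producer makes a bacteriocin, releases it and thereby kills nearby sensitive cells. Induction assays can mislead when the middle step fails. That is the likely trouble with syringacin M, which has no known dedicated lysis gene. In such cases, you would dry an established mixture to free the protein and count after regrowth.

Your cultures clear and their filtrate has bacteriocin-dependent activity, so UV already gets the protein out. Drying would add needless mortality. Proceed as you intended.

1. Wash the producer and mutant, match their densities and give both the same UV exposure.
2. Mix each 1:1 with the unirradiated partner and spot onto agar. Prepare uninduced mixtures too.
3. Count both members selectively at the start and after incubation, using independent cultures as replicates.
4. For each treatment, calculate log10(partner CFU with mutant / partner CFU with producer).

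A consistently positive value supports suppression by the bacteriocin, provided producer and mutant survive similarly. The uninduced mixtures will tell you whether the partner also suffers without UV, which matters for your inoculant.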